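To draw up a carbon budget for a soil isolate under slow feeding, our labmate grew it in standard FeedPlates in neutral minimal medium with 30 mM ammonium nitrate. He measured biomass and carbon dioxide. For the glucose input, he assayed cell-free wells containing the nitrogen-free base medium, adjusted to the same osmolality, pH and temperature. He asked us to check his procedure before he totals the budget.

His input will be roughly twice the measurable glucose actually delivered. Ammonium, including its nitrate salt, about halves delivery from this silicone, with little further change beyond 20 mM. Formulations differ, so he needs cell-free measurements in his own plates with the nitrogen restored.

He should assay triplicate wells at successive times, correct for evaporative weight loss, and fit the linear stretch as input = rate × time + initial burst. The budget may still not close, because glucose possibly reacts with ammonia, forming unassayed products whose use by cells is unknown.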